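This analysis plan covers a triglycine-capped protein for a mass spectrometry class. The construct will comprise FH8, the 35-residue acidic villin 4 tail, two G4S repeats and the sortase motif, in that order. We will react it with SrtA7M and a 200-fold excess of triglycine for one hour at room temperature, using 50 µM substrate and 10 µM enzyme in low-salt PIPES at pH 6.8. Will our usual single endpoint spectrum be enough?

Record one intact mass spectrum at the end of the hour, confirming the product mass and loss of starting material. Slow ligation arises when the motif directly follows the acidic end of this villin tail. In our construct, two G4S repeats already separate them, and that arrangement converts completely within 30 minutes under these conditions, whatever the reason the linker helps. An hour is therefore ample, and no redesign or time course is needed. We will use the usual endpoint check and purify the product for the class.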